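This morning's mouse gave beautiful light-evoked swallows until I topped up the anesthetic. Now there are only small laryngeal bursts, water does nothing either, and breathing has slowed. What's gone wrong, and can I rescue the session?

The mouse is almost certainly too deep. Anesthetic suppresses both swallowing and breathing, and losing the water response points away from the optics. You can often rescue the session.

1. Stop giving water and light, since it can't protect its airway. Clear any pooled fluid and draw the tongue forward.
2. Turn isoflurane down to about 1%, or withhold further injectable. Give oxygen and hold body temperature at 37 °C, because cooling prolongs the effect.
3. Watch breathing, color and toe pinch. Expect improvement in 5 to 15 minutes with isoflurane or 30 to 60 with ketamine/xylazine. Urethane may not lighten usefully today.
4. If breathing worsens, ventilate. Atipamezole at about 1 mg/kg reverses xylazine but also its analgesia, so have other anesthesia ready.
5. Once breathing is back to baseline, with toe pinch still absent, try one small water drop, then your original light settings. If only water works, check whether the fiber moved.

If gasping or blue color persists despite support, euthanize according to your protocol. Otherwise, mark this period for exclusion and keep future top-ups to about a quarter of the induction dose, using ketamine alone if you induced with ketamine/xylazine.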